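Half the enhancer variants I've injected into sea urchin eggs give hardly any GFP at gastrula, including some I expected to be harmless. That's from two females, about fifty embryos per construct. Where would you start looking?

I'd start with whether the dim constructs got into the embryos in comparable amounts. Injected DNA is incorporated mosaically in urchins, and a dirty or overestimated prep can make a good enhancer look dead. Fifty embryos should reveal a near-total loss, but only if delivery was sound.

First, sort your existing results by female, injection order and DNA prep date, and see how the wild-type enhancer did in each session. Failures that follow a prep batch point to the DNA. Failures from one female or late in the day point to eggs or needles. The same variants failing in both females could still be bad preps if you used the same tubes.

Run the DNAs on a gel, measure them by fluorometry, and confirm that all were linearized, since circular plasmid incorporates poorly. Check that no variant gained a site for that enzyme, and sequence through the basal promoter and GFP, especially if they went through PCR.

Then repeat three dim variants, one bright one and wild type, all freshly purified together. For S. purpuratus, a usual mix is about 1 ng/µl construct in 120 mM KCl, with a severalfold excess of digested genomic carrier, injected at a few picoliters per egg. Include a red dextran and score about a hundred normally developing, dye-positive embryos each. Inject wild type first and last to catch aging eggs, and use a batch with better than 90% fertilization. Dextran only proves injection, so check incorporation by qPCR for GFP DNA against a single-copy gene. I'd prefer that to a coinjected reporter, whose enhancer can act on yours within the concatemer.

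If the variants stay dim with equal DNA incorporated, believe them. Map the changes to see whether they cluster over an unrecognized site, alter spacing or create a repressor site, and test a different substitution of the same length. If you expected some to be harmless because a trimmed core works without those bases, they may still be needed in the full enhancer, so compare deleting and substituting them. Look at an earlier and a later stage too, in case the timing has shifted.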